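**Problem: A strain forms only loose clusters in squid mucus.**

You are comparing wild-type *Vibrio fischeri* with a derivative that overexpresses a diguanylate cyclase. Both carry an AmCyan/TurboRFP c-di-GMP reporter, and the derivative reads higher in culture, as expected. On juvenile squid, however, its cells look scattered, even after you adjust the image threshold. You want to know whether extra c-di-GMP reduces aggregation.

**Possible cause:** The reporter may be scattering the cells. Identical plasmids are expressed unequally when c-di-GMP differs, so side effects can single out the strongest inducer. Culture may give no warning, and no threshold can undo altered behavior.

**Remedy:**

1. Remake both strains with constitutive GFP in place of the reporter.
2. Give GFP and reporter versions to separate squid at equal doses, and image at about three hours.
3. Score size and number from the GFP groups, keeping zeros. Assign most of your animals to them.
4. Check whether each reporter version matches its GFP counterpart in area, number and compactness. Begin with the overexpressor, which a match in wild type cannot clear.
5. For matching strains, calculate (TurboRFP − background)/(AmCyan − background) within AmCyan outlines.
6. For mismatches, use constitutive mCherry to identify the outlying construct. Report the host level as not reliably measurable, and label culture and seawater readings as indirect.

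**Note:** Evidence for this effect is qualitative and limited to one sensor in one strain. Step 4 tells you whether yours is affected.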